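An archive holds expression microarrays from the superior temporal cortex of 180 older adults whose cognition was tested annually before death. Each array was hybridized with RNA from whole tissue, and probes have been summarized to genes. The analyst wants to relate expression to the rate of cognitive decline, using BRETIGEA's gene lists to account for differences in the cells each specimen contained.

Test whether each type's markers rise and fall together before putting its score in the regression. The reason follows from how an array signal arises.

Within its working range, a marker probe brightens as its cell type becomes more plentiful. For standardized intensity x and abundance A, write x = λA + e. If the residuals e are independent, markers i and j correlate at λᵢλⱼ. With similar loadings, a correlation of 0.1 means abundance explains only about a tenth of each marker's variance. Other influences can then steer the score, and different subsets will disagree. Singular value decomposition returns a score regardless.

Accordingly, compute the median pairwise Pearson correlation for the top 100 markers of each type. Next, score 100 random subsets of 50 from the top 500, using 25 from 250 for oligodendrocyte progenitors (OPCs), and correlate the results. Remove types that do badly on both.

Expect OPCs to be unstable, with correlations near 0.1, and the rest to reach about 0.4–0.8. Regress expression on decline, batch, RIN, age, sex and the neuronal, astrocytic, microglial, oligodendrocyte and endothelial scores. These values are only guides, and probe coverage varies, so verify them on this platform.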